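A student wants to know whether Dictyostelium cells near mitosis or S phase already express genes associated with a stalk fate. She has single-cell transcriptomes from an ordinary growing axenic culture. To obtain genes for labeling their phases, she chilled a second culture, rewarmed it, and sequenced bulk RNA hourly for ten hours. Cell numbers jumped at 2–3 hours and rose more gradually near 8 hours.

Her fate comparison inherits any error in the labels, so consider what produces each bulk sample.

A sample averages the cells' cycle programs, plus any response to chilling. Division transcripts accumulate before cells separate. When counts jump, therefore, expression has already moved on, and by 3 hours G2 growth genes are peaking. Meanwhile, 6–8 hours includes preparation for the next division. Subtracting 6–8 hours from 2–4 hours thus approximates growth minus M/S, which could reverse her fate association.

Shifting back to 1 hour does not solve this. Some mitotic genes peak then, but few M/S markers of unperturbed cells do. Cold stress is the likely, though untested, reason.

That leaves the run-up to the second division. On normalized log expression, calculate:

D = mean(5–7 hours) − mean(3 hours).

Exclude 0–2 hours, and keep genes that peak at 5–7 hours with significantly positive D. These timings rest on thin evidence, so check that markers of her cytokinesis-enriched single-cell cluster peak there too. Then average the retained genes' scaled expression per cell and compare that score with stalk-associated expression.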